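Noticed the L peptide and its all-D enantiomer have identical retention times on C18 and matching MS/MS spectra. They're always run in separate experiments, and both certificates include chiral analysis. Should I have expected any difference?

No, that's exactly what you should see. Enantiomers have the same hydrophobicity, and C18 with ordinary mobile phases is achiral, so it retains them equally. They also have identical masses and bond strengths, giving the same fragments in the same proportions. Even if the peptide folds, its enantiomer adopts the mirror-image fold and behaves the same way on the column.

A reproducible retention difference would have been more worrying, because it would suggest a sequence error, a modification or a diastereomer. Peptides with only some residues inverted often do separate on C18.

Your LC-MS can't confirm handedness, but the certificates cover that, and since you run the two separately, you don't need a chiral method. You can use the same gradient, transitions and collision energies for both.

A few things are useful to know as you carry on:

- A vial mix-up or carryover would be invisible in the spectra, so label the stocks distinctly and run a blank when switching between them.
- One isotope-labelled L peptide can serve as the internal standard for both. Add it with or after the quench so that proteases can't digest it.
- Differences can appear in biological samples, because enzymes and binding proteins are chiral. Check extraction recovery for each peptide in your matrix, even though their instrument responses match.

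If you ever suspect a swap, digest a little of each with a broad protease such as proteinase K for an hour or two at 37 °C. The L peptide should be degraded while the D remains essentially intact.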